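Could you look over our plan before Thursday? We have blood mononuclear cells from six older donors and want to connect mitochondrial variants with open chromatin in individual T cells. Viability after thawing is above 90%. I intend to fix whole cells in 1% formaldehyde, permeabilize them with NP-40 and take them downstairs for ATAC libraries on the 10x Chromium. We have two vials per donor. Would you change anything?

Go ahead as planned. The fixative becomes a concern when this preparation is moved to the DNBelab C4. There, formaldehyde gives a poor mitochondrial share, possibly because crosslinks hinder amplification after encapsulation, and cold methanol is the remedy. Your cells are going onto a Chromium, the platform for which the formaldehyde protocol was developed. Methanol's advantage on C4 is no reason to expect one on your instrument.

Fix in 1% formaldehyde for 10 minutes at room temperature, quench with glycine and wash. Permeabilize briefly on ice with 0.1% NP-40, following your established timing and leaving out Tween-20 and digitonin so that the cells keep their mitochondrial DNA. Then wash, count and continue with the usual tagmentation and loading.

Process one vial before thawing the rest. Map its reads to a reference in which nuclear copies of mitochondrial DNA are masked, and inspect mitochondrial depth, transcription start site enrichment and unique nuclear fragments per cell. If those meet your needs, treat the other donors identically.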